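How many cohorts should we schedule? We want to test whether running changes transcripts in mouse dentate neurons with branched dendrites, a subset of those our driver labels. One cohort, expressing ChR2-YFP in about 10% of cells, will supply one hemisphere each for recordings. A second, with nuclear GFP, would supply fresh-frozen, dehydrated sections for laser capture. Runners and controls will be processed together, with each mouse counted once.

Batch confounding would be the standard worry, but processing the groups together covers it. Your numbers depend more on whether a substitute marker is needed for the harsher procedure. Such substitutions often underestimate how much remains detectable in dead material. Bacteria in ethanol-preserved milk, for example, can inexplicably keep enough DNA for sequencing through a digestion intended to clear exposed DNA.

Your substitute is nuclear GFP. It would double the animals while hiding the branching, so a response in your subset could be diluted by other cells.

ChR2-YFP, being a direct multipass transmembrane fusion, still delineates somata and dendrites after air-drying, ethanol and xylene. Soluble reporters don't, and even fresh embedding with continuously frozen sections is only known to preserve their somatic signal.

Schedule one cohort, and freeze each spare hemisphere unfixed. Put a pilot first, with 10–12 µm sections, five minutes of drying, 30 seconds each in 75%, 95% and 100% ethanol, and one minute in xylene. Once you can recognize branching at 40×, book time for 100–300 somata per mouse.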